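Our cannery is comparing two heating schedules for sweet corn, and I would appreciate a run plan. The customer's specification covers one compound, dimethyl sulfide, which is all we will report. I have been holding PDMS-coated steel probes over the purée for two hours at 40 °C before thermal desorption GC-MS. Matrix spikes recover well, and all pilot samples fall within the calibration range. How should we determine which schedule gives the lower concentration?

Your sole analyte is dimethyl sulfide, a comparatively stable sulfide with no thiol group. Steel probes become a concern when the answer depends on methanethiol, which they can miss, or on the disulfide and trisulfide it may turn into. Dimethyl sulfide is not a product of that suspected oxidation, so carry on with your present probes.

Collect cans from several independent runs of each schedule, using matched corn lots. Chill them before opening, blend them identically, and seal weighed portions promptly with internal standard, since the analyte escapes easily. Retain your two-hour extraction at 40 °C and randomize the order of analysis.

Quantify against standards made in corn purée, allowing for the dimethyl sulfide already present. Reports on these samplers vary from lab to lab, so continue checking yours with a blank and a matrix spike in each sequence.

Average the cans within each processing run, then calculate the difference between schedules and its confidence interval, accounting for corn lot. You can use that difference to choose the schedule.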